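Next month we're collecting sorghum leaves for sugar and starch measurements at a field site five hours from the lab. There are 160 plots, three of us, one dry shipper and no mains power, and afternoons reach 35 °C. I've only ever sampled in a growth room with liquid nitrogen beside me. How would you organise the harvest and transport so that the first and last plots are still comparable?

I would freeze small samples at the plot and harvest block by block within a fixed two hour window, because sugars and starch change through the day. Try 9 to 11 am on two clear days, 80 plots daily, never splitting a block. Randomise the order within blocks, record each time, and include block and time in the analysis.

Have one person punch, one freeze and one record. Take discs from the youngest fully expanded leaf of three or four plants, at the same position and avoiding the midrib. Pool them in prelabelled foil packets and freeze within seconds. Punch a parallel set for dry weight.

Shipper vapour freezes slowly, so bring a separate 20 to 30 litre dewar of liquid nitrogen and keep the shipper for storage. Failing that, press packets between metal blocks chilled in dry ice, allowing about 20 kg plus a reserve. Carry either coolant secured and vented, outside the passenger compartment. If neither is available, drop discs into 80% ethanol at about 80 °C on a heater safely away from flames, and keep both liquid and tissue.

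Charge the shipper for at least 24 hours, keep it shaded and upright, and transfer samples to minus 80 °C on return. Beforehand, test its hold time, check that 160 packets fit, and rehearse ten plots against the clock.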